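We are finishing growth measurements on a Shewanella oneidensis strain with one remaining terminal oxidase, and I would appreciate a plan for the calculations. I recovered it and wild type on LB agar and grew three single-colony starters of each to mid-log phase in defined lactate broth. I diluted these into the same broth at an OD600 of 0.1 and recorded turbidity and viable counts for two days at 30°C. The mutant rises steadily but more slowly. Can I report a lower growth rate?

You can analyze these curves in the ordinary way. The previous medium becomes a suspect when a respiratory mutant forms colonies on rich agar and then fails to start in a defined broth. That is when a passage on the solid version of the broth is worth trying. Your starters reached mid-log phase in lactate broth, and the measured cultures went from that broth into more of the same. There was no failed start and no change of medium at dilution, so you need no additional plate.

1. Subtract the medium blank from each reading, and correct for any dilutions made to stay within the instrument's linear range.
2. Plot the natural logarithm of OD600 against time for each flask. Select the straight portion by the same rule for both strains, leaving out any lag and the approach to stationary phase.
3. Fit a line to that portion. Its slope is the specific growth rate, and the doubling time is ln(2) divided by the slope.
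4. Treat each independent starter as one replicate, giving three rates per strain. Successive readings from one flask are not independent replicates.
5. Show the individual rates and their means. Give the difference between strains with a 95% Welch confidence interval, which may be wide with so few cultures.
6. Calculate CFU/mL as the colony count multiplied by the fold dilution and divided by the plated volume in milliliters. Confirm that counts rise with turbidity during growth. Examine late counts separately, since cells can die while OD600 changes little.
7. State the medium, temperature, shaking conditions and starter history with the result.

If the interval supports a lower rate, report that the mutant grows more slowly in this lactate broth. Complementation is the usual next step for tying that difference to the deleted oxidases.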